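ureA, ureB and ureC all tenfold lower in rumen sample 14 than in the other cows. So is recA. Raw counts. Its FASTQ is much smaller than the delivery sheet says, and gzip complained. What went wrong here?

Sample 14's FASTQ is almost certainly truncated, probably by an interrupted transfer. The housekeeping gene recA fell just as far as the urease genes, so missing reads explain the drop.

- Check your free disk space, then download both read files again if the data are paired.
- Compare md5sum results with the provider's checksums, run gzip -t, and confirm that read counts match the delivery sheet.
- If the fresh copy also fails, ask the provider to regenerate it.

Rerun sample 14 from the start, deleting its old outputs so that the pipeline can't reuse them, and check the other files too. Then normalise to recA or genome equivalents before comparing cows, because raw counts depend on depth even in intact files.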